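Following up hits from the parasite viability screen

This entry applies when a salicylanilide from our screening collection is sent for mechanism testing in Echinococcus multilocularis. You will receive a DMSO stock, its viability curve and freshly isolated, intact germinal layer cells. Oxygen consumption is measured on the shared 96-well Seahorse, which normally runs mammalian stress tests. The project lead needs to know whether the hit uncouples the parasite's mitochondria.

1. Test rotenone plus antimycin A against vehicle on both parasite and mammalian cells. The parasite cells may be unresponsive, but that finding comes from one laboratory, and you must exclude bad stocks.
2. If only the mammalian cells respond, delete this injection and the template's non-mitochondrial subtraction. Mitochondria that respond to FCCP are active, yet subtraction would put their respiration near zero. Retain the correction if parasite rates fall to a clear plateau.
3. Titrate FCCP over 0.05–1.6 µM and the hit separately, because their optimal concentrations can differ severalfold.
4. Give 1.5 µM oligomycin to block ATP synthase, followed by hit, FCCP or matched DMSO in separate wells.
5. Compute (rate after / rate before) − 1 across that last addition, since this needs no estimate of the mitochondrial share. Check that the starting rate clearly exceeds cell-free background, and run at least three independent experiments.
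6. Treat separate cells for one hour, stain with 0.1 µM TMRE for 30 minutes, wash and image. Require lower fluorescence per aggregate area than with DMSO, because an uncoupler should also dissipate membrane potential.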